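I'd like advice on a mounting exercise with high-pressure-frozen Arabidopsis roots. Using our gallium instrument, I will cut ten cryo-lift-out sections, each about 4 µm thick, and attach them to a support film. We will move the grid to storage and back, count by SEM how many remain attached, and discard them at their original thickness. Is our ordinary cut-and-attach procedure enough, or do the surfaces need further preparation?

Curtains are streaks that an ion beam leaves along its milling direction, and they matter when a section is thinned into a lamella for imaging. In root lift-outs destined for that, a mild face polish with nothing on top does not control them adequately. There you would try a platinum top cap, a 1 nA polish and then a face coat, checking against sections polished at 1 nA before capping, because labs report mixed outcomes.

Your sections will be discarded at full thickness, and your measurement is simply whether each is still there. A streaked face is as easy to count as a smooth one. Extra platinum could even alter how firmly the sections hold to the film, which would make the count less representative of your ordinary attachment.

Cut and attach all ten as you normally do. Take an SEM overview and number their positions, make the trip to storage and back, and image the same area again. Record each section as attached, shifted or lost, and go ahead without further surface preparation.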